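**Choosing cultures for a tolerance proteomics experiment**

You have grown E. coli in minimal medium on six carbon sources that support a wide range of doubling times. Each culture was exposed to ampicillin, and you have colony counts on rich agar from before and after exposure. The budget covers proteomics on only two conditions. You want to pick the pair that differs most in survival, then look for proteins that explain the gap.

Recount before choosing. Rich agar can miss nearly all wall-damaged survivors from fast cultures yet recover those from slow ones, so your widest gap may mostly reflect plating.

Wash pretreatment and treated cells. Dilute each tenfold to extinction, at least in triplicate, in its treatment medium without ampicillin. When no further wells become turbid, convert positives with a most probable number table. Choose from the treated-to-pretreatment ratios, adding wells for close rankings. This bias is documented in few strains, so compare liquid and plate counts for all six carbon sources.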